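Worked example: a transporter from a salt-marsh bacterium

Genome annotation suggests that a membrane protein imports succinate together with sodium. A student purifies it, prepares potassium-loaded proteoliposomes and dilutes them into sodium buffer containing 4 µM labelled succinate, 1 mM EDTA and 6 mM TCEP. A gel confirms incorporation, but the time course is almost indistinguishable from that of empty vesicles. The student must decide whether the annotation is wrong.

A flat time course arises either when a protein cannot transport the substrate or when something prevents it from doing so. Here TCEP, a tricarboxylate, outnumbers succinate 1,500 to one. Its size is no safeguard, since two flexible arms may engage the site while the remainder faces solvent. At this concentration, a healthy transporter could give only background counts.

For simple competition, the fraction of activity remaining is (Km + S)/(Km(1 + I/Ki) + S), where S and I are the substrate and additive concentrations and Ki is the inhibition constant. If S equals Km, a hypothetical Ki of 0.3 mM leaves about a tenth.

The decisive step is to repeat the assay without TCEP. Where reductant is necessary, begin with β-mercaptoethanol or at most 0.5 mM TCEP.

Next, identify all components with multiple acidic groups, including those left from purification. EDTA qualifies, although not every polycarboxylate binds. Titrate each beside additive-free and protein-free controls, holding sodium, potassium and final pH constant, and select a level that spares the initial rate. Distinguish redox effects with an equal concentration of an unrelated reductant and, where available, an active cysteine-free variant.

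Binding is examined by measuring the melting temperature with about 10 mM neutralised compound and a confirmed substrate as positive control. Use roughly 50 mM sodium, since extremes of salt can suppress shifts. TCEP raises CPM dye background, so run blanks without protein and, if needed, increase protein to 8 µg per 50 µl. Stabilisation suggests binding without measuring affinity, and a much smaller shift in a folded binding-site mutant implicates the substrate site.

These guidelines rest on one transporter, and the mechanism is unresolved. Competition should be claimed only after excluding acidification by TCEP hydrochloride and restoring uptake with additional succinate.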